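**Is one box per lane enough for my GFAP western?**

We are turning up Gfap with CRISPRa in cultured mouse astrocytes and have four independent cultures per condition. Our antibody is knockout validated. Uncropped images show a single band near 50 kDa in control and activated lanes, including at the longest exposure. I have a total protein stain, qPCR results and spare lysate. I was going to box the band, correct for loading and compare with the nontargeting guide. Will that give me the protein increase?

The single band on your uncropped images is what matters here, and it means your plan is sound.

Extra care is needed when an antibody detects several bands, because they may not all follow transcription. With Cnr1 activation in mouse neurons, for instance, the Immunogenes anti-CB1 antibody can show a weak ~45 kDa band gaining about two- to fivefold beside a strong ~33 kDa band that stays level. A box around the strong band misses the response, and a box around both dilutes it. Knockout validation offers no protection, since it only establishes that a band needs the gene. Labs have had mixed results on this, so anyone with multiple bands should test each in their own samples.

You have only one band in both conditions, so carry on as usual:

1. Dilute some spare activated lysate serially, going below the control signal. Find the range in which both GFAP and total protein signals scale with the amount loaded.
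2. Use a load and exposure within that range, with both conditions on the same membrane. GFAP is abundant, and saturation would shrink any difference.
3. Draw an equally sized box around the band in every lane, and subtract nearby background.
4. Divide each result by the total protein signal from that lane.
5. Average the normalized control values, and divide every sample by that average to get its fold change.
6. Plot all four cultures per condition, and give the mean change with its uncertainty. Average any repeat lanes from one culture first, because they are not independent.
7. See whether qPCR points the same way. Protein and mRNA need not rise by the same factor.

Include an uncropped image with the figure so that readers can see why one box was enough.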